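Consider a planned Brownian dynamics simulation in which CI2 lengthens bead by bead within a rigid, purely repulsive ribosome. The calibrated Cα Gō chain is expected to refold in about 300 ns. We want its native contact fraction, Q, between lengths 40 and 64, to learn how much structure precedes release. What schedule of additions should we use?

Each length inherits its conformation from the previous one and evolves for an interval t. The measured average is therefore Q(length, t).

Assuming that shorter intervals only remove folding opportunities would make fast growth a lower bound. That assumption fails, because near t = 10 ns, Q is artificially high.

We instead need an interval at which further slowing no longer matters:

Q(length, t) ≈ Q(length, 10t), within sampling uncertainty, at every length.

For this system, 100 ns is known to satisfy that condition. We therefore add one residue every 100 ns.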